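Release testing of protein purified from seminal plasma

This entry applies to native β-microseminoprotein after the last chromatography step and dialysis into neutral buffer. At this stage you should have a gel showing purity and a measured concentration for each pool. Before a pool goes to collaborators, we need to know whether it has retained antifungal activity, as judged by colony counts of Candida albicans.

1. Premix a sample of each pool with equimolar EDTA. Bound calcium can leave sound protein unable to kill even at pH 4, and neutral dialysis cannot be trusted to remove it.
2. Prepare EDTA alone at that concentration, so that chelator toxicity is not credited to the protein.
3. Prepare protein alone and buffer alone. This pair shows activity as supplied, but cannot justify rejecting a pool.
4. Include known active protein with EDTA to verify dose and timing.
5. Incubate replicates for four hours at 37°C, with about 10,000 cells in equal volumes of low-salt pH 4 buffer, and then plate. Acidity lessens calcium inhibition without eliminating it.
6. Score percent killing as 100 × (1 − treated colonies / control colonies). Pair the premix with EDTA alone and untreated protein with buffer, so each score isolates the protein's effect.
7. Release pools comparable to the active reference on either score. Tell recipients if EDTA was required, because their experiments may not tolerate it.
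8. Retest failures with a twofold molar excess of EDTA and a matching control, in case chelation was insufficient. Reject only after repeated failure with an active reference and harmless EDTA.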